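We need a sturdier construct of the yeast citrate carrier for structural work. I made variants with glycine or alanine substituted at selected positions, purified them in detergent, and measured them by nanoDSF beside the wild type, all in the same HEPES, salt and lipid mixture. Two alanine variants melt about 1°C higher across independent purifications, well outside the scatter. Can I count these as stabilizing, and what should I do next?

Yes, you can. Small shifts involving glycine or alanine are suspect when the free amino acid is added to the solution, where even 10 mM can stabilize carriers nonspecifically. Those experiments need comparison carriers with unrelated substrates. Your alanines are part of the protein and the solutions are identical, so that problem does not arise.

Calculate ΔTm = Tm(variant) − Tm(wild type) and rank the constructs as usual. Combine the two substitutions and measure again, since gains may not add. Then confirm that your preferred construct still transports citrate.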